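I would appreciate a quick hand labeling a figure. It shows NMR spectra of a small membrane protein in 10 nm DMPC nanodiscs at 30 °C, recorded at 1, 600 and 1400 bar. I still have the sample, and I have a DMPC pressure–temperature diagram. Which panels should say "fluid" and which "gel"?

Reading straight from that diagram would mark 600 bar as gel, when it is probably mostly fluid. An embedded protein can delay gelation by about 600 bar, equivalent to 10 °C of warming, moving your midpoint from roughly 300 to 900 bar. Proteins differ, so measure your sample's acyl-chain proton intensity every 100 bar, equilibrating for 15 minutes each time. Label panels below the sigmoidal inflection "mostly fluid" and those above it "outer lipids gelled," since simulations suggest that the two shells nearest the protein remain disordered.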